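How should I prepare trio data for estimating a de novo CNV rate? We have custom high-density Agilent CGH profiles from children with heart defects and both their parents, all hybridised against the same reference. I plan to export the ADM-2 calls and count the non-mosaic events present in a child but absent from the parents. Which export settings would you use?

People usually raise the threshold to 8 for confidence, but that can drop half the real calls while sparing broad, shallow artifacts. Short variants score low, and one missed in a parent looks de novo.

Export at 6, with a two-probe minimum and |mean log2 ratio| above 0.3. Retain calls where at least a third of probes hit +0.5 for gains or −0.8 for losses, requiring two when there are three. This rule is only lightly tested, so check it against small known variants. View all three profiles together, including uncalled regions, and confirm candidates by qPCR throughout the trio.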